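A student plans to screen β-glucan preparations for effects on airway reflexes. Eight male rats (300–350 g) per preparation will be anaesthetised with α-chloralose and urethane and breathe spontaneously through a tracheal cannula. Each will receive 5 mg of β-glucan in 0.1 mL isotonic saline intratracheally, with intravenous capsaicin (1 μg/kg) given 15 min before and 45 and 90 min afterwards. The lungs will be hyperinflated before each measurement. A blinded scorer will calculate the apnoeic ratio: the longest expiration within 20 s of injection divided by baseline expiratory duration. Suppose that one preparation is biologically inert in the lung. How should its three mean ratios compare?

The later capsaicin challenges differ from the first in more than β-glucan exposure: the rat has also received liquid in its airways, earlier capsaicin and more anaesthesia time. Could these strengthen the reflex by themselves? They would have to leave a lasting increase in C-fibre or central excitability, which is unlikely here. The 0.1 mL of isotonic saline is tiny against a lung capacity of roughly 10 mL, and it has 45 minutes to disperse, while hyperinflation reopens collapsed regions before each test. Capsaicin at 1 μg/kg acts for seconds, and the 45 to 60 minute gaps allow ample recovery. Chloralose and urethane give long, stable anaesthesia with preserved reflexes, and dividing by baseline expiratory duration allows for modest drift in breathing.

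The three mean ratios should therefore be about the same. Each will be well above 1, because capsaicin evokes apnoea in normal rats, but the 45 and 90 minute values should match the pre-instillation value within ordinary scatter.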